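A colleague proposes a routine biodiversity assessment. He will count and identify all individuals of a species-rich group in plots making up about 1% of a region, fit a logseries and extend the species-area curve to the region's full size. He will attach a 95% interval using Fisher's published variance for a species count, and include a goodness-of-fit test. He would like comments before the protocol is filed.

The interval is the part that must change. The logseries point estimate is sound when the model holds, but at this sampling fraction its real standard error is about three to five times what Fisher's variance gives. The gap is worst in the smallest samples, and his nominal 95% interval would cover the truth less than half the time. A perfect logseries does not remove the problem.

The area-based variance does, restoring about 95% coverage under the model for regions 100 to 50,000 times the sampled area. The protocol should specify these steps.

1. Record the species count s, individual count n, sampled area a and regional area A, with both areas in the same units.
2. Solve s = α ln(1 + n/α) for α.
3. Calculate ω = aα/n and the regional total S = α ln(1 + A/ω).
4. Calculate U = S − s, x = a/(a + ω) and X = A/(A + ω).
5. Obtain Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x), and form S ± 1.96√Var(S).
6. Draw about 1,000 samples from the fitted model and refit each one. If the spread of regional estimates exceeds the calculated standard error, substitute the simulated interval.

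He should not use Chao1, ACE or the first-order jackknife as a cross-check, since under the logseries they fall about a third to a half short at 1% sampling.

His fit test can stay, as either a chi-squared or a discrete-adjusted Kolmogorov-Smirnov test, but a pass does not rule out bias from the wrong abundance model. A lognormal community can push the estimate up by about 60%, and a geometric one can double it. Coverage has also yet to be established for large extrapolations in real communities or with spatial clumping.

I recommend filing the protocol with the area-based variance in place of Fisher's and the interval described as conditional on a regional logseries.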